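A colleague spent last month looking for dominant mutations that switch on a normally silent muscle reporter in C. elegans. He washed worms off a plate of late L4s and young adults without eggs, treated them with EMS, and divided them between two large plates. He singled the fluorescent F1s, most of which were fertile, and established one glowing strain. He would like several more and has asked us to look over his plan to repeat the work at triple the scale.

He should lower the parents' age before raising their number. Fertile, fluorescent F1s that leave no fluorescent descendants are what late treatment would be expected to produce. A guanine damaged by EMS can be copied correctly several times before it mispairs. In his animals, the mutation probably often arose after fertilization and reached muscle while missing the germline. Adults pose this risk even before they carry eggs, and tripling the scale would triple the wasted picks. In young larvae, the delay can run its course within the parent's germline.

For the repeat, he should bleach a culture, leave the eggs to hatch overnight unfed, and then put the larvae on food. EMS should follow at L2, roughly 16–24 hours later at 20°C, when the worms are about one-third of adult length. Anything from L1 to L3 is usable, but a pale crescent at the vulva shows that they have reached L4. If the reporter strain lags, a pilot plate will reveal its first molt as a lull in pumping and crawling.

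He also needs many more than two plates, because each can be credited with only one independent line. He need not fear a flood of identical siblings, since delayed fixation generally keeps those groups to a handful. He should revisit the plates throughout laying and single several glowing animals wherever they appear, as some will be sterile.

Every candidate then needs its F2 scored. Roughly three-quarters glowing indicates a heterozygote. An entirely glowing brood can come from a homozygote and need not imply contamination, while a dark brood suggests a mosaic. He should report candidates with glowing F2 divided by fertile candidates, and treat earlier still if that ratio stays low.

This advice rests on limited evidence, which is firmer against adults than against L4s, and failed transmission does not prove mosaicism. He can test it by comparing rounds, plated alike, on independent heritable lines per treated parent. Raw counts of glowing F1s would hide the difference.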